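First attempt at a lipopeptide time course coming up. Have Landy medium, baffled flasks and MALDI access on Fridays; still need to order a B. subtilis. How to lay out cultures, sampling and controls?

Order a proven surfactin producer such as B. subtilis ATCC 21332, avoiding 168, which makes none despite carrying the gene cluster, because its activating enzyme Sfp is defective. Start three flasks from separate overnight cultures at OD600 0.05, using 50 mL Landy per 250 mL flask, at 30 °C and 180 rpm. Include an uninoculated flask.

Starting Monday, take 1 mL at 0, 8, 12, 24, 48 and 72 hours, letting foam settle first because surfactin concentrates there. Record OD and pH, spin, and freeze supernatants at −20 °C. Freeze the pellets too, so you can check cell surface extracts before calling a product absent.

On Friday, mix supernatants 1:1 with CHCA (10 mg/mL in 70% acetonitrile, 0.1% TFA) and spot in triplicate alongside a surfactin standard and matrix blank. Scan m/z 800 to 1700 in positive reflector mode, expecting surfactin near 1031, 1045 and 1059. MALDI shows when products appear, so save supernatant for HPLC if you need amounts.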